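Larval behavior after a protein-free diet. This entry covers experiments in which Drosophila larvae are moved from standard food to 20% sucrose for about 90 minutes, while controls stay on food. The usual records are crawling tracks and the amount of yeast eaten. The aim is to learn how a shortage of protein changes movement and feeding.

1. Measure drinking too. Sugar this concentrated pulls water from larvae, so expect intake to roughly double.
2. Give one treated batch 15 minutes on plain water. This relieves thirst while protein is still missing.
3. Track it beside fed larvae and larvae kept on sucrose. A return to fed speed, the usual outcome, points to water balance.
4. Rinse every batch briefly and equally, because a long wash also rehydrates.
5. Give each readout its own rescue test. Extra yeast eating supports protein appetite but cannot tell you why crawling changed.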